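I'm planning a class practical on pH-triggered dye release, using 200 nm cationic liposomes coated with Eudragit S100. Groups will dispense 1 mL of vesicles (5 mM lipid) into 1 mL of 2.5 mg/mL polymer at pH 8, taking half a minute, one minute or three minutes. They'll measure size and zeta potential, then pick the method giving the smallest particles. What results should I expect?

Best answer. Most people would ask whether there is enough polymer, but that concentration is ample to reverse the charge on this much lipid. More telling is that every group spreads the reversal over a long interval. When particles that have already changed sign mingle with others that haven't, they tend to stick, and half a minute may allow as much sticking as three.

Expect negative zeta potentials all round, and quite possibly indistinguishable sizes, all larger than they need be. The probable reason is that the first vesicles, coated and negative, bind the positive ones dispensed later. Your students would write that speed makes no difference, having sampled only speeds that aggregate similarly.

Keep the three-minute group, but have the others add their milliliter in four seconds or in one brisk squirt, with the polymer stirring at 1000 rpm. Include replicates and uncoated vesicles. The four-second addition should lower both size and polydispersity, though you'll need a rehearsal to learn by how much. If that rehearsal still gives aggregates, try a weaker and a stronger S100 solution under otherwise identical conditions, because scarce polymer causes clumping but extra doesn't always reduce size.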